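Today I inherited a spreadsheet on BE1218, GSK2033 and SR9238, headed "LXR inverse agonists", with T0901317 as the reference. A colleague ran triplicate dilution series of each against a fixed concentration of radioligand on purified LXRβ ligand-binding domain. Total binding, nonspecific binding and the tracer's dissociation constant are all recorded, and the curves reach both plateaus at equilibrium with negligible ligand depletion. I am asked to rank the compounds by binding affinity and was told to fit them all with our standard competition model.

That heading makes me pause briefly. It would be an unsafe basis for predicting ABCA1 expression, because BE1218 can partly activate an astrocytoma reporter that its two relatives turn down. Choosing inducers and suppressors would require signed responses in the relevant cells, supported by coactivator recruitment to LXRβ.

But my question is only how tightly each compound binds a purified protein. An activator and a suppressor both displace tracer from the pocket, and nothing in my ranking depends on what happens to transcription afterwards. The standard model is appropriate, and I need no cell experiment.

I will subtract nonspecific binding, express the remainder as a percentage of specific binding without competitor, and fit each compound to a one-site competition curve. After checking the residuals, I will convert each midpoint using Ki = IC50/(1 + [tracer]/Kd). I will list the compounds from lowest Ki to highest, with confidence intervals, and leave ties where the replicates cannot separate them. The table will go back titled "LXRβ binding affinity".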